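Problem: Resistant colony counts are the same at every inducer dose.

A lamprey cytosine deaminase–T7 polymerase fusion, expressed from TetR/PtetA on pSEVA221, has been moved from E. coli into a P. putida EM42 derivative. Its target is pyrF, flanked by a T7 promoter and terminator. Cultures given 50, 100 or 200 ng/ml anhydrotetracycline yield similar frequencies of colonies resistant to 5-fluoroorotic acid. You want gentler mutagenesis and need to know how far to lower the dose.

The likely cause is that the fusion is already on. In this host and low-copy backbone, expect roughly 1-fold induction even if regulation was good in E. coli. Further dilution would then achieve nothing.

To confirm this, express GFP from the identical cassette and vector. Measure both hosts by cytometry after zero, one and two hours, with and without 200 ng/ml inducer. Include empty-vector cells to show what dark looks like. Using medians, calculate (induced − empty)/(uninduced − empty). Coinciding bright peaks with a ratio around one indicate constitutive expression. Resume titration only if they separate.

If expression is constitutive, adjust the enzyme or repair background. Lamprey deaminase gives dozens of mutations per selected clone without uracil-DNA glycosylase. Restoring the glycosylase or using rat deaminase brings that to about one. These are not population averages. For a timed pulse, change the regulator.

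Do run the check before rebuilding. The failure has no known independent confirmation, results vary between labs, and some other cassettes called TetR/PtetA are inducible in this species.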